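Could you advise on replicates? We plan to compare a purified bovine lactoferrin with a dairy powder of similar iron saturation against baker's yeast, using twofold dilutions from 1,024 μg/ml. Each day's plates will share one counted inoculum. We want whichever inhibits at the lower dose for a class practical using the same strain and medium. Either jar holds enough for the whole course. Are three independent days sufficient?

Unequal inocula can shift endpoints, but your shared suspension removes that concern. What catches my eye is that all your repeats come from one lot per source. Such repeats say nothing about unlisted differences in manufacture, and mislead when a lot's behaviour is attributed to the substance generally. Intact lactoferrin can be about 16-fold weaker than fragment-rich powder despite similar free iron-binding capacity, probably because of the fragments. Explaining such a gap takes fragment profiles and separate variation of source and iron.

You, however, will use the very jar that you test, under the same conditions. Fragments may well decide the winner, but their contribution is already in the measurement, and your students will get it too.

Go ahead with three days, using fresh cultures and duplicate wells, with growth and sterility controls. Choose the jar that consistently inhibits at the lower concentration. If they fall within one twofold step, take the cheaper.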